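**Hidden contributions to a score**

An MRI analyst would naturally assume that a region of uniform colour on a fibre map contains one fibre direction. But the map hides minority fibres, and those crossing left to right inflate the ALPS index, which is intended to measure water movement along vessels.

Dopamine transporter scans have a comparable weakness. Fitting a small head to a template makes its striatum disproportionately large, so averaging a fixed number of the brightest voxels overstates binding. In each case, an incidental trait raises the result.

**Worked case**

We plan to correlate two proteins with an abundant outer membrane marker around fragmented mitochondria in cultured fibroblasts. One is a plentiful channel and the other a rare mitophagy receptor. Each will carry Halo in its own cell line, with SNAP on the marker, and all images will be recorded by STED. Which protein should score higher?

The candidates differ in more than position, and a score that rewards a side trait will favour whichever has more of it.

Abundance corresponds here to crossing fibres or small heads, although it acts by reducing noise. If both proteins follow the marker equally, the channel will probably win, and the receptor may wrongly be declared segregated. This is a suspicion carried over from yeast peroxisomes.

The receptor's STED dots may outline a mitochondrion while making a poor intensity profile. Assign Halo, generally a denser label than SNAP, to the marker and trace it by STED. Record each candidate as a confocal GFP fusion, so that both are compared at the same resolution. To test the suspicion, pilot the receptor both ways, inspecting labelling density and reproducibility. Confocal GFP should give the steadier profile. Repeat frames alone are insufficient, because unlabelled molecules are missing from every frame.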